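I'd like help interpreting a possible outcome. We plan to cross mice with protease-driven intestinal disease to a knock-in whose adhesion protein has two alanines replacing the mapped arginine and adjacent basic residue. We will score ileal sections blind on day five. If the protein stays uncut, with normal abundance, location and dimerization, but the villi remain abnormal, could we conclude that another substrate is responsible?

That inference needs a functional protein, and you would have shown only a normal-looking one. Visible steps can proceed faultlessly while the last one fails. In fruit fly testes, the actin cones that separate sperm can move along a bundle on schedule yet leave the sperm without individual membranes.

Your protein might likewise reach its destination without supporting the epithelium. Indeed, this double mutant can have abnormal histology by day five on its own, possibly from structural damage or from losing necessary cleavage. You could mistake that injury for the original disease and chase another substrate needlessly.

Substitute glutamine for the mapped P1 arginine alone, since removing the neighbour adds little protection and risks a null-like animal. Examine otherwise normal homozygotes beside wild-type, substrate-knockout and protease-knockout mice, using survival, histology and permeability, and reject a line that mirrors the substrate knockout. The single mutant should still have normal sections on day five. If it fails to rescue then, check that the substrate remains abundant and delete the protease in that background. Rescue without any further fall in cleavage would point to another action of the protease.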